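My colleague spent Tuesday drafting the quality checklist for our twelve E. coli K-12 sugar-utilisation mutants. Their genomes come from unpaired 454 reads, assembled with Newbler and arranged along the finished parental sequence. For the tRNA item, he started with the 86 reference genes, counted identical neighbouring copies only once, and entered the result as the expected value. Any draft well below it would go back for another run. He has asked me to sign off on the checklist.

I would change this item, because it will fail sound assemblies. His calculation assumes that each array collapses to one copy of each gene. In practice, an array that breaks a contig tends to be lost altogether, and most tRNAs inside rRNA operons go missing as well. Subtract all the genes at those loci.

For this pipeline, he should enter roughly 46, with 39–53 as a working range. Those limits are unvalidated and need checking against drafts we trust. He should also replace the automatic rerun with alignment to the parent, since extra coverage leaves these gaps open.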